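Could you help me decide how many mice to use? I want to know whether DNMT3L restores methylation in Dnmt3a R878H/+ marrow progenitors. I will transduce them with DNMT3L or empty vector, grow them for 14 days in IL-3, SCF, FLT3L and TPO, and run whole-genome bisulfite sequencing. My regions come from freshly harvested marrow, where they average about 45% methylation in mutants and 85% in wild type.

Most people would begin by powering for the 40-point gap. That leaves you short of mice, because your empty-vector cells will probably close part of it themselves. R878H/+ cells keep some DNMT3A activity despite the dominant-negative allele, and cytokine culture seems to keep the enzyme abundant. Dnmt3a-null controls, by contrast, barely move.

Predict your control as C = M + f(W − M), where M and W are the fresh mutant and wild-type means and f is the fraction recovered through culture alone. Get f from a full 14-day empty-vector pilot, since the evidence for this drift rests on few replicates. Failing that, guess 0.25 to 0.5 and plan for 0.5.

That puts your control at 65%, leaving about 20 points at most for DNMT3L to add. With unchanged variance, sample size grows by 1/(1 − f)², so budget roughly four times as many mice.

Score the same regions in all arms, and report rescue as (treated − C)/(W − C), with C now taken from your measured day-14 controls.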